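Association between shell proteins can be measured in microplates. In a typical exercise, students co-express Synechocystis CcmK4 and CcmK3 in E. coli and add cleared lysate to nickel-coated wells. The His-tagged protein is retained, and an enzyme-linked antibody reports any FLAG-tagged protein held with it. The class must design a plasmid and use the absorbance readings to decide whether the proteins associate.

Put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Tagging both C-termini seems natural, but CcmK4 then appears to be proteolysed, and same-end tagging weakens the partner signal. A well cannot reveal damaged bait, so low absorbance is easily mistaken for poor association. Check bait integrity on a gel, and include co-expressed His-tagged and FLAG-tagged CcmK4 as the reference for efficient mixing. This preference rests on qualitative blots. For an untested pair, compare all four combinations of tag positions against the equivalent reference before choosing one.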